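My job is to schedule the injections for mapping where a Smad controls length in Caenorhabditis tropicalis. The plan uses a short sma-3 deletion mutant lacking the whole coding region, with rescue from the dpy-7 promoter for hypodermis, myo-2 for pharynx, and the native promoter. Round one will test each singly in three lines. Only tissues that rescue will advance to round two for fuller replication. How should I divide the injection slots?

Interference from leftover mutant protein is the obvious worry, but a complete deletion leaves none. What bothers me is the gate between rounds, where each tissue gets one chance through one stand-in promoter. If a stand-in delivers the protein at the wrong level or time, the tissue takes the blame, and no later replication can recover something I've already dropped.

My hypodermal stand-in comes from a collagen gene. In C. elegans, dpy-7 and rol-6 can fail to rescue sma-3 length even though both work in that tissue. The suggested reason, still untested, is that their activity rises and falls with each molt. So my schedule could eliminate the hypodermis and spend all of round two on the pharynx. I can only suspect this in C. tropicalis, especially as dpy-7 has rescued in some C. elegans labs.

I'll therefore give first-round slots to elt-3 as my preferred hypodermal driver, with a reporter to confirm where it is expressed in this species. Three lines each of elt-3 and dpy-7, carrying the same cassette and measured against siblings once all are laying, should show whether the choice matters here.

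I'll also reserve slots for pharyngeal expression with and without any hypodermal construct that fails. In C. elegans, rol-6 can add substantial rescue in such a combination, and co-injection costs me no cloning. The decision to drop a tissue goes on the calendar after those measurements.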